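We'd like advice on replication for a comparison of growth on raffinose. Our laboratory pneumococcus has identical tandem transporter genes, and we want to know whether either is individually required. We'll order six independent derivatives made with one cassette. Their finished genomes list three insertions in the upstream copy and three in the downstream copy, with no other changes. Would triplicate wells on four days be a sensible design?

When one construct can disrupt either of two targets, replication helps only if both disruptions are in the set. Tandem knockouts can be recovered so unevenly that the copy responsible for a trait goes untested, and normal growth then passes for redundancy. That error requires a missing class of mutant. Your genome sequences show that you will have both classes, each with the other copy intact, so you can compare them directly.

Your design is sensible. Run all six and the parent on each day, average the triplicate wells, and compare each mutant class with the parent, treating day as a block and clones as replicates within their class.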